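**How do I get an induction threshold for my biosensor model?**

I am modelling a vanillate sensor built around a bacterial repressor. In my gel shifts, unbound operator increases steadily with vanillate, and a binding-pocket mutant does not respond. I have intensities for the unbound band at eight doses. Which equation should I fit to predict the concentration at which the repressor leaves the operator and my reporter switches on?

**Best answer:** Probe absent from the free band can be either in soluble complexes or precipitated. Vanillate might simply prevent precipitation, making your threshold a measure of solubility. Your mutant cannot exclude this, since both effects require vanillate binding.

Before fitting, divide free, complex, well and smear signals by the DNA-only lane's total, counting the remainder as missing. Release drains the complex, whereas solubilization drains well or missing signal. Then measure Kd in centrifuged solutions with vanillate, without it and with a nonbinding analogue. Model release only if the weakening clearly exceeds replicate error and the analogue's effect.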